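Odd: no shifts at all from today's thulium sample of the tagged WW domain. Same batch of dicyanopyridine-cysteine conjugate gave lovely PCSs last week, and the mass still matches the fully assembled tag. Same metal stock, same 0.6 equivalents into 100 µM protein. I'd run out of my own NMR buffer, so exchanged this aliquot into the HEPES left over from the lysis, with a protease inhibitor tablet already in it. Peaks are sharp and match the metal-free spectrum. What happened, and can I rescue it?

My bet is EDTA from the inhibitor tablet, and the sample should be recoverable. Many tablets give around 1 mM EDTA, which would easily take all of your 60 µM thulium from this tag. That leaves an intact conjugate with exactly the sharp, metal-free spectrum you see. Check the tablet packaging, and the lysis recipe for EDTA or EGTA.

Make fresh NMR buffer to last week's recipe and exchange the protein through two successive desalting columns, or four to five tenfold dilution and concentration cycles. Be thorough, because even 5% carryover could capture most of your next addition. For an isolated WW domain, check that the cutoff is low enough, ideally 1 to 2 kDa for a membrane. Remeasure the concentration, then add thulium to 0.3 and 0.6 equivalents, recording a short HSQC each time. The shifted peaks should return.

For a quicker test, titrate extra thulium into a spare portion. PCSs should appear once the chelator is saturated, although you'll need to watch the pH because EDTA releases protons on binding.

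If everything was chelator-free, check the pH and look for phosphate or phosphatase inhibitors, which can precipitate lanthanides. The same exchange fixes those problems. Should shifts still be missing, take a fresh aliquot of conjugate straight into the new buffer.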